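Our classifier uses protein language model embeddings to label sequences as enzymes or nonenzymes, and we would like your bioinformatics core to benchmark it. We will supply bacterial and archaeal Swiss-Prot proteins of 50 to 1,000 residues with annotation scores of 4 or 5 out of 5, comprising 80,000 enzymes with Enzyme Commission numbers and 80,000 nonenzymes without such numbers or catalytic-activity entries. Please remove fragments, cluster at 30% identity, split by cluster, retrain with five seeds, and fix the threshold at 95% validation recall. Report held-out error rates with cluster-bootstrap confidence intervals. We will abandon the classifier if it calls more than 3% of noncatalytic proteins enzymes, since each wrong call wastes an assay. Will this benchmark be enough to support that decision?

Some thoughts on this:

Our decision concerns proteins that are truly noncatalytic, whereas the benchmark counts errors among proteins with no recorded catalytic annotation. Selecting on missing Enzyme Commission numbers and activity entries also admits enzymes whose activity is unknown or was never entered in those fields. A high annotation score helps only partly, because it measures how much is recorded, and a protein can score well through structure, localization and interactions.

That matters at a 3% limit. Suppose 2% of our negatives are really enzymes and the classifier finds 95% of them. They contribute 1.9 percentage points of apparent error, so a true false-positive rate of 2% would read as about 3.9%. We would abandon an acceptable classifier because of its correct calls. We do not know the contamination rate, but one that small is plausible.

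Homology leakage could bias us the other way, although splitting clusters at 30% identity removes most close relatives, and remote similarity will also be present in real use. Sampling error is manageable too. Even 5,000 effectively independent negatives would give an interval of about half a percentage point either way, and the cluster bootstrap accounts for family structure. It cannot reveal wrong labels, however, and neither can five seeds trained on those labels.

Fixing recall at 95% pushes the threshold toward more positive calls, but that is our intended operating point, and choosing it on validation data keeps the test independent.

We can be fairly confident that the benchmark alone is insufficient to justify abandonment. We should run it and, if the rate exceeds 3%, have curators review a few hundred randomly chosen apparent false positives, mixed blindly with other negatives, for independent evidence of catalysis. We would then remove the estimated hidden enzymes from both numerator and denominator, carry unresolved cases as a range, and abandon the classifier only if the corrected rate remains clearly above 3%.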